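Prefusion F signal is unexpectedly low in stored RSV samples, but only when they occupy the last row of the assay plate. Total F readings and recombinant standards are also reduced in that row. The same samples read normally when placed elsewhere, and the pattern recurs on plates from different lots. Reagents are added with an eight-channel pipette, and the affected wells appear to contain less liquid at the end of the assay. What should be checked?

Check the pipette channel that serves the last row, because it is most likely underdelivering. When you fill a plate column by column, the same channel supplies all of row H. Low total F and standards, together with normal readings elsewhere, show that this is a position effect rather than loss of prefusion F during storage.

Draw up dyed water at your assay volume and compare all eight tips, holding them upright for about 20 seconds to look for drips or a falling level. Then dispense into a plate with the pipette turned 180 degrees. If the shortfall moves to row A, the channel is responsible. Reseat the tips, try the manufacturer's own, and inspect that nozzle for a worn O-ring or damage. To confirm, weigh ten deliveries from that channel and a neighbor. A 100 µL delivery of water should weigh about 100 mg, and a persistent shortfall beyond 1 to 2% warrants servicing. If the channel passes, make sure a tilted pipette or nearly empty reservoir isn't letting the end tip draw air.

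If volumes start equal and fall during incubation, evaporation is the next suspect, although it usually affects the other edges too. Take a dye plate through your usual incubations and inspect it before and afterward. Use a fresh adhesive seal at each step, press down every edge, and incubate in a humidified box away from fans. If you use a plate washer, check its row H nozzles as well, although a washing fault would not readily explain a low final volume.

For the next run, use a different, calibrated pipette and put the same control in rows A, D and H. Agreement within your usual replicate variation, typically 10 to 15%, confirms the fix. If the problem persists, fill the outer wells with buffer and use the inner 60. Repeat affected samples rather than applying a correction factor, including any whole plate whose standard curve relied on row H.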